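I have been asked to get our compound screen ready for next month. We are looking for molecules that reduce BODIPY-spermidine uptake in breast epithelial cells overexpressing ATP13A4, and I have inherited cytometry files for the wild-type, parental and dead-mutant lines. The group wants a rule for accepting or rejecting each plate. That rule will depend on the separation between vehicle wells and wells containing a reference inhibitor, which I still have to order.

First I must pick a reference that works here, so I will order methylglyoxal bis(guanylhydrazone) (MGBG), a competing substrate, and apply 10 µM for 30 minutes before labeling. Benzyl viologen is tempting because it inhibits native uptake elsewhere, but these overexpressers would probably stay at vehicle brightness, and I would reject sound plates. With evidence from only one background, I should pilot both and check viability before fixing the acceptance threshold. MGBG is not selective and may leave residual uptake, so my dead-mutant wells will define full loss of ATP13A4 activity.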